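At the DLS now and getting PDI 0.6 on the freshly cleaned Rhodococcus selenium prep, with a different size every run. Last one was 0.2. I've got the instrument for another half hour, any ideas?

Your best bet is a few large aggregates left from pelleting during the cleanup, since these give a different size each time they drift through the beam. Work on an aliquot, in this order:

1. Spend three minutes on the basics. Check for bubbles, smudges and visible flecks, then look at the count rate. Spikes suggest clumps or dust, a steady fall suggests settling, and low counts with the attenuator fully open mean you lost material in washing and need a more concentrated sample.
2. Pipette the aliquot up and down, then bath sonicate it for three to five minutes in cool water. Dilute to a faint orange in 0.22 µm filtered water, using a clean cuvette. Avoid PBS, because salt encourages clumping.
3. Equilibrate for two minutes and take three short runs. If the PDI returns to about 0.2, it was loose clumps, dust or too high a concentration, and you're done.
4. If it still jumps, spin at about 1,000 × g for two minutes and measure the top half. A good reading with the colour retained means a small amount of aggregate or cell debris was responsible. If most of the orange pellets, the prep itself has aggregated. A prerinsed 0.45 µm filter gives a similar check if your particles are well below that size.
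5. If time remains, run the previous prep or a size standard. A bad result there points to the cuvette or instrument.

Save the correlation curves and label any spun or filtered readings, since they describe only part of the sample. Don't report the Z-average from the PDI 0.6 runs.

If the whole prep has aggregated, the cleaning may have stripped or disturbed its stabilising coat, especially if you used detergent, alkali or solvent. Even mild Triton X-100 can clump these particles while removing little protein. A zeta potential much nearer zero than the last batch's would support coat damage. Try sonicating with 0.1% BSA if your experiment allows, and next time use shorter spins. Detergent effects vary between preps, so check any detergent step on an aliquot against one washed only in water.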